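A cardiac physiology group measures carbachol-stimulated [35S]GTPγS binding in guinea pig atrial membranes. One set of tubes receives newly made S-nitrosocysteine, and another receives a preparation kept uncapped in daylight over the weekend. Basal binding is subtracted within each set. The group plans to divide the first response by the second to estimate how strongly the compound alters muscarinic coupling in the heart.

The denominator comes from membranes exposed to decomposition products. Let the untreated response be R, and let fresh and aged solutions multiply it by f and a. The planned ratio is fR/(aR) = f/a, which equals f only when a = 1. In brain sections, aged S-nitrosocysteine can push a toward zero; in atrial membranes, a is unknown. Therefore, measure both factors against untreated membranes, alongside pH-matched vehicle, across several receptors. Accept the aged control only if it proves inactive. Establish specificity through reversal with 1 mM dithiothreitol and replication with another fresh S-nitrosothiol.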